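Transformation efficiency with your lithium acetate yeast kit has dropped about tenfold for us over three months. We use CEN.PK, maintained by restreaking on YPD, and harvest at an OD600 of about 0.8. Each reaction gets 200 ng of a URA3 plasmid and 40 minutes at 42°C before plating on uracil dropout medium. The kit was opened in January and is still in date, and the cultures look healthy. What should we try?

Try fresh PEG solution and freshly denatured carrier DNA first, and streak your strain from the freezer today. With a kit that has been open for months, my best bet is that the PEG has lost water. Efficiency is sensitive to its concentration, and this can happen well within the expiry date. Use an unopened bottle, or make 50% w/v PEG 3350 for the standard recipe below, and store it in tightly capped aliquots.

Carrier DNA is the next suspect because it works best single stranded and can reanneal with repeated use. Heat an aliquot at 95 to 100°C for five minutes, then put it straight on ice. Third, months of restreaking can select a variant that looks healthy but transforms poorly, so return to frozen stock every few weeks. Finally, check the plasmid on a gel and measure it by fluorometry, especially if you've changed preps, since RNA inflates absorbance readings.

To separate these in one experiment, run your current setup alongside four reactions that each replace one item (PEG, carrier, cells or plasmid), plus one with everything fresh and a control without plasmid. Whichever swap restores the count identifies the cause. Also plate dilutions on YPD before and after heat shock. If survival is very poor, compare 20, 30 and 40 minutes at 42°C and check the bath with a thermometer. If survival is good but everything fails, test your dropout plates with a known Ura+ strain.

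As a fallback, bypass the kit. Grow cells for at least two doublings in 2x YPAD, then suspend about 100 million washed cells in 240 µL of 50% PEG 3350, 36 µL of 1 M lithium acetate, 50 µL of 2 mg/mL carrier and 34 µL of plasmid in water. Heat shock as usual, pellet, resuspend gently in water and plate. If that works while unopened kit reagents fail, send technical support the lot number and colony counts and request a replacement.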